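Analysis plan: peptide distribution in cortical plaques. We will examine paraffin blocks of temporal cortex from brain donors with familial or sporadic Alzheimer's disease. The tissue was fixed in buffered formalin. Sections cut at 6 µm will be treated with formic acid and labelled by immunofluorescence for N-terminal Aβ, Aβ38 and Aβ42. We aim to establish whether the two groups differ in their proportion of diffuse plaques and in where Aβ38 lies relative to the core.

We will use the existing blocks and the standard retrieval. Fixation would be a reason to change this plan if the sections came from APP knock-in mice. In those animals, paraformaldehyde followed by formic acid can blur plaques and smear or erase the Aβ38 signal, possibly because rapidly formed deposits are only weakly fixed. Describing their morphology calls for Bouin's or Davidson's fluid. All our material is human, however, and human plaques tolerate routine formaldehyde fixation and formic acid, so no comparison of fixatives is needed.

Every section will receive the same retrieval time, and each staining batch will include both diagnostic groups and a control without primary antibody. Imaging settings will be held constant. An observer blind to diagnosis will sample fields systematically, classify plaques as diffuse or cored, and record Aβ38 as central, peripheral or absent. We will calculate proportions for each donor and compare the groups with the donor as the unit of analysis. Diffuse deposits will be interpreted as part of the pathology.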